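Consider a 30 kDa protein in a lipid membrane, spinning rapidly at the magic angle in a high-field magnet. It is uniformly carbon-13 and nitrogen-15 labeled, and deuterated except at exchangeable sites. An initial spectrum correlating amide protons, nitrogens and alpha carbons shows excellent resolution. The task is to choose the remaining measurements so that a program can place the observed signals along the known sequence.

Start from what a peak contains. In the six standard 3D experiments, it holds one proton, one nitrogen and one carbon frequency. If two amides overlap, their two CA and two CO shifts can be paired in two ways. Each pairing may match several neighbors, and these choices multiply along the chain. Software may consequently settle only about one residue in four.

Two remedies follow. First, put both carbons in one peak. The 4D (H)COCANH gives CO(i), CA(i), N(i) and H(i), while (H)(CO)CACONH gives CA(i−1), CO(i−1), N(i) and H(i). Finding the same carbon pair in both connects consecutive amides. Second, avoid matching carbons. The 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH attach N(i−1) and N(i+1), respectively, to each amide.

Both remedies address the same ambiguity, so one can roughly double coverage while the second adds much less. Plan on six spectra plus one complete pair, choosing the 4D version if trial acquisitions show adequate sensitivity.

These gains are not widely established. Measure yours by withholding peak lists from the calculation, and inspect every assigned stretch.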